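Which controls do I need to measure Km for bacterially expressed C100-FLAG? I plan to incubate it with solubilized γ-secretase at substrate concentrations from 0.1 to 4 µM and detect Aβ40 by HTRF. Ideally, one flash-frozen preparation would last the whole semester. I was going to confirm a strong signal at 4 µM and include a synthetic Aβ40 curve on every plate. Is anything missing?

You are missing a test of real reactions at 0.1 µM. With human C99 in an AlphaScreen assay, frozen stocks reportedly give scattered low-substrate signals that fail to dilute proportionally, even though saturating activity is high. The trouble is said to grow with storage at −80°C, notably after the first week. Your two controls could miss that behavior, leaving you with a wrong Km or apparent cooperativity.

Your construct and readout differ, so it is an open question whether you will see it. Using C100 straight after purification is the safest default. If you need the frozen batch, do this first.

1. Set up triplicate reactions at 0.1 µM, plus blanks containing a γ-secretase inhibitor.

2. Choose three twofold dilutions that keep Aβ in your linear range. Measure that range yourself, since the rough figure of 0.25–20 nM comes from synthetic standards in AlphaScreen.

3. Make standards containing the same C100 concentration as each dilution. Uncleaved substrate can compete with product if both bind a limiting N-terminal antibody. One AlphaScreen recipe brings substrate below 5 nM, which would take more than 800-fold dilution at your top point. If that makes Aβ too dilute at any point, dilute less and confirm the linear range with the extra C100 present.

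4. Convert signals to concentrations, subtract blanks, and multiply by the dilution factors.

5. Pass the batch only if the triplicates agree and the corrected values match across dilutions within replicate error.

An early pass may not hold all semester, so repeat the test before later runs. If even fresh protein is noisy, check how old your Aβ solutions are and whether the enzyme has lost activity, as both have been linked to erratic readings.

If the batch passes, work with it for now and run one fresh preparation alongside it before reporting Km. If it fails, purify C100 and run the curve immediately.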